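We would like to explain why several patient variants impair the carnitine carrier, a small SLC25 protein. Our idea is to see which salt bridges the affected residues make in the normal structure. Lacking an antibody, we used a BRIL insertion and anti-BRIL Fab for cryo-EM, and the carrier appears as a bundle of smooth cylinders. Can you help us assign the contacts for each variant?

Those contacts require side-chain density, which a flexing BRIL junction can erase. Try a firmer attachment first. Uncoupling protein 1 has a nanobody against its helix 4–5 loop. Provided your matching loop is comparable in length and unimportant for function, substitute the donor segment and its supporting residues directly, keeping helical register. Make the nanobody compatible with NabFab, an anti-nanobody Fab, and image them together with the anti-Fab elbow nanobody. Evidence for transfer is limited, so verify wild-type activity, and assign only resolved contacts away from the graft.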